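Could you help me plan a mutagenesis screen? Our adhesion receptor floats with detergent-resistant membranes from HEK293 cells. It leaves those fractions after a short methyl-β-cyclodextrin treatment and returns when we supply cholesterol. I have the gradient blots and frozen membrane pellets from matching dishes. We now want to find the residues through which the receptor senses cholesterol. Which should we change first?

First measure cholesterol, phosphatidylcholine and sphingolipids per milligram of protein in those pellets, calculating each loss as 1 − treated/vehicle. Mild cyclodextrin can displace proteins and reduce the latter two lipids while bulk cholesterol looks unchanged. Added cholesterol can still rescue, possibly by compensating, so neither your rescue nor a cholesterol assay alone identifies what left. Laboratories report mixed results, so check your own membranes. If other lipids fell, postpone the mutants until lowering cholesterol independently, for example by reducing synthesis, also moves the receptor.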